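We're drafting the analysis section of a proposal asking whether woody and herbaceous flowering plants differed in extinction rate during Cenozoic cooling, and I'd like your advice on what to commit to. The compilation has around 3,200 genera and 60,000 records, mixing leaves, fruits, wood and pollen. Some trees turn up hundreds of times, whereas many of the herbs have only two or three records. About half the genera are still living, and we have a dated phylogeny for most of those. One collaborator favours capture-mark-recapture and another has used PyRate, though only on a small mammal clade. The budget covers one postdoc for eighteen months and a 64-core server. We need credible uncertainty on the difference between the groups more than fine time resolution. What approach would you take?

I'd commit to Bayesian capture-mark-recapture. It estimates the group difference directly, suits coarse bins and is cheap enough to test by simulation, which matters because poor herb sampling can masquerade as high extinction.

1. Allow five months to clean names and ages, code growth form and build detection histories in bins of roughly 5 million years. Keep singletons and code living genera as known survivors.
2. Fit a Cormack-Jolly-Seber model in Stan, with extinction depending on growth form, temperature and their interaction, plus family and bin random effects. Let detection vary by group, bin, organ type and genus, so heavily recorded trees don't set everyone's sampling rate.
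3. Report the extinction rate ratio and cooling interaction with 95% credible intervals, pooled over about 20 age resamplings.
4. Simulate a few hundred datasets with your sampling imbalance, including equal extinction, to measure bias, coverage and power. A small pilot would strengthen the proposal.
5. Repeat with pollen and macrofossils separately, since their taxonomic resolution differs.

Use PyRate as a cross-check on a few well-sampled clades. It is better for dating rate shifts, but convergence across 3,200 genera could consume months. Keep the phylogeny for checking taxonomy and relatedness, since living taxa alone constrain extinction poorly.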